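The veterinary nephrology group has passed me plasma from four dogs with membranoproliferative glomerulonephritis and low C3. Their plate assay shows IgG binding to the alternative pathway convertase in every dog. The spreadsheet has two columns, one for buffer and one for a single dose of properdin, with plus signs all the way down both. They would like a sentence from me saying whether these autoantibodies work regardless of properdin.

An antibody can remain detectable on a plate with properdin yet stabilize the convertase in serum only when properdin is blocked. So I can't write that sentence yet.

I need lysis time courses with properdin active and blocked, each compared with matching healthy dog serum. Stabilization in both would mean independent, only with properdin dependent, and only without it inhibited. I'll back that up by titrating properdin in the ELISA, expecting inhibited antibodies to lose binding at lower concentrations. This reasoning comes from human samples, so I must first check that my inhibitor blocks canine properdin.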